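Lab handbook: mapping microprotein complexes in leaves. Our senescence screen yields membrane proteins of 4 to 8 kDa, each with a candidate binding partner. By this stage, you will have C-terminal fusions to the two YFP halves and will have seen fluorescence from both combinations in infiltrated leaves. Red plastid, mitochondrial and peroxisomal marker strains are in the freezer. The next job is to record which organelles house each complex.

1. Infiltrate both reciprocal pairings with each marker, making six mixes. This step matters most. Choosing one by brightness or tag size can lose a whole compartment, because either fragment may obstruct targeting without preventing fluorescence elsewhere.

2. Include negative and single-fluorophore controls to reveal spontaneous assembly and bleed-through.

3. Mix the three strains at OD600 0.1 each and image live after three days. Then titrate, since excess protein can enter additional compartments or aggregate. Suitable densities vary by construct.

4. Score the pairings separately over three experiments, because pooling hides disagreement. Calculate Pearson and thresholded Manders coefficients in about ten regions, and use Costes randomization to test for chance overlap.

5. Record time-lapse series and line profiles. Sustained co-movement distinguishes association from brief contact, while YFP extending beyond an internal marker suggests the outer membrane.

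6. Repeat with the microprotein tagged at its N terminus, since tag position can redirect it. Look for basic residues beside the transmembrane segment, which may guide targeting. Add ER and Golgi markers if signal remains unassigned.

7. Image each protein alone, fused to an intact fluorescent protein. A site seen only with the partner suggests recruitment, although reassembled YFP is effectively irreversible and can trap complexes.

8. Where configurations conflict, delete or mutate the suspected signal and tag the opposite end. If the same compartment disappears, that supports masking by the original tag.

9. Report every configuration and seek confirmation by immunolocalizing untagged protein. Never rule out an organelle from one configuration. The evidence behind these precautions is narrow and gives no failure rate, so your side-by-side images are how you learn whether your pair is affected.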